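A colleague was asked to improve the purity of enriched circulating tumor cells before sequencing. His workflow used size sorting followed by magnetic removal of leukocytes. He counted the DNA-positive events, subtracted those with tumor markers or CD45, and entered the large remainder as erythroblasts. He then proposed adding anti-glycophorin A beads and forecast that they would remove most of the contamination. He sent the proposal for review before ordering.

The forecast probably overstates what the beads can remove. Subtraction credits every unstained nucleus to an intact erythroblast, whereas bare nuclei can be much more numerous after this enrichment. Having no plasma membrane, they would escape the new beads and still carry DNA into the sequencing reaction.

Before ordering, he should stain fresh product with a DNA dye, tumor markers, CD45/CD16, glycophorin A, CD41 and fluorescent concanavalin A, which labels the nuclear envelope. Isolated nuclei and whole cells should define the lectin threshold. Within the tumor-negative population, he should count lectin-positive, lineage-negative events as bare nuclei and verify in brightfield that cytoplasm is missing. Adding singly stained leukocytes, erythroblasts and megakaryocytes with continuous CD41 can bring the identified share above 90%.

The best-case fraction removed is then the erythroblast count divided by all DNA-positive, tumor-negative events. It might be only a sixth, while bare nuclei approach half. Those proportions are weakly established, and some patients have many more erythroblasts, so his own measurements should decide the purchase.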